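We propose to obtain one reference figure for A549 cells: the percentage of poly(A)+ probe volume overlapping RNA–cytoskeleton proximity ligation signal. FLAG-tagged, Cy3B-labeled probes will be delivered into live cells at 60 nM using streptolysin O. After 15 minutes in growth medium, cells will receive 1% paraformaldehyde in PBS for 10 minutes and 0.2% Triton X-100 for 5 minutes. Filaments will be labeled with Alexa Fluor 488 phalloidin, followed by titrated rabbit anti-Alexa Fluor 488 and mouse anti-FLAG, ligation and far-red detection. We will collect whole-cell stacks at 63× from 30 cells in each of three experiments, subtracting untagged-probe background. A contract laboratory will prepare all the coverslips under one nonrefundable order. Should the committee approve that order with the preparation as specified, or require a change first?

Since the order cannot be refunded, we should first ask whether the preparation preserves the structure being measured. Mild paraformaldehyde fixation in PBS can preserve microtubules poorly, and that would matter if we were detecting tubulin. But our label is phalloidin, which binds filamentous actin. Formaldehyde followed by Triton is the standard preparation for it, whereas methanol would compromise binding. One percent is on the light side, but it is a reasonable choice when antibodies and ligation reagents need access, and nothing here suggests we need more.

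Could delivery disturb the cells? Streptolysin O makes pores, but they reseal in calcium-containing medium, and the 15 minutes allows for recovery and probe binding. Some perturbation remains possible, which makes our figure specific to this method without invalidating it.

Next we follow the detection chain. Rabbit anti-Alexa Fluor 488 and mouse anti-FLAG give us the two species needed for proximity ligation. The first antibody can quench its dye, but we are measuring overlap between Cy3B and the far-red product, so dimmer green filaments cost us little. That antibody is titrated, and the untagged probe estimates the signal arising without FLAG. Ligation products are much larger than molecular contacts and form at only some eligible sites, so we cannot read the result as the percentage of transcripts bound. We have defined it as volume overlap, however, and whole-cell stacks from three independent experiments suit that descriptive purpose.

What remains is the name. Phalloidin tells us nothing about microtubules or intermediate filaments, so calling the result a figure for the whole cytoskeleton would overstate it. We can fix that in the report without changing a coverslip.

We can be fairly confident in recommending that the committee approve the order with the preparation as specified, with the reference value reported as poly(A)+ probe overlap with RNA and F-actin proximity signal.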